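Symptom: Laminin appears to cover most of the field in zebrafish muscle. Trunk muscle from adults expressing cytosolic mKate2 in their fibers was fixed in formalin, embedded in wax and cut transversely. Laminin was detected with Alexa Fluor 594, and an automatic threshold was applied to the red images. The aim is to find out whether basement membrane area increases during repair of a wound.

The telling detail is that the fibers express mKate2, which shares the Texas Red filter set with this secondary. The protein can keep its own fluorescence after formalin and paraffin processing, even on slides given no retrieval or antibody. Laminin outlines fibers while the reporter fills them, so counting both could overstate the area severalfold.

Survival is known qualitatively from mouse airway and needs confirming in fish, especially after decalcification. Dewax, rehydrate and mount transgenic and wild-type sections in DAPI only, matching wound stage and handling. Examine each planned channel with exposure and contrast held constant. Brighter fiber interiors in the transgenic fish point to persisting reporter.

If you see them, cut again and detect laminin with Alexa Fluor 647 under excitation near 640 nm. Use the antibody-free slides to fix a threshold, making sure that transgenic fibers register next to nothing there. Verify the laminin pattern in stained wild-type muscle. Avoid digitally removing fibers from the existing pictures, since their thin laminin borders may go with them.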